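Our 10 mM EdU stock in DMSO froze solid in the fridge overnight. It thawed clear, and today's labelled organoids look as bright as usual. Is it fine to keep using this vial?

Yes, keep using it. DMSO freezes at about 18 °C, so it is expected to go solid in the fridge, and EdU tolerates this well. A clear solution and your usual staining brightness are good evidence that the stock is fine.

Let the vial reach room temperature before opening, since DMSO absorbs moisture, and vortex it once fully thawed. For longer storage, keep small, tightly capped aliquots at -20 °C, where they should last about a year.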